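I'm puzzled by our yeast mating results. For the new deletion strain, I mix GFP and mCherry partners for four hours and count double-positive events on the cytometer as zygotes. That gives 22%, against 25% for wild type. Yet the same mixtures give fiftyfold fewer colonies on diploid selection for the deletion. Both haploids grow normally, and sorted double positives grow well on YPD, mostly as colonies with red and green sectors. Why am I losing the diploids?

You probably aren't making many diploids. My best bet is that the deletion lets partners stick together but blocks fusion, and the cytometer counts each unfused pair as one double-positive event. The sectors fit this, because a true diploid should give a colony expressing both colours throughout, whereas two haploids give separate red and green lineages.

The other strong candidate is failed nuclear fusion. A karyogamy mutant makes zygotes with mixed cytoplasm, but these bud off haploids carrying one parental nucleus or the other. That also gives sectored colonies and very few diploids, so your current data can't separate the two.

To tell them apart, repeat the four-hour mating alongside wild type, sonicate briefly, sort double positives and image about 100 with a nuclear stain. Fixing for ten minutes in 4% paraformaldehyde before DAPI should preserve both colours. Assuming your reporters are cytoplasmic, touching cells that each keep their own colour have not fused. Both colours throughout a zygote with two separate nuclei points to karyogamy. Score zygotes with a small first bud, since wild-type nuclei should have fused by then but not yet divided.

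If the colours stay separate, calcofluor white and FM4-64 on live pairs help locate the block. Persistent wall between partners suggests a fus1 or fus2 type of defect, while apposed membranes bulging into one partner suggest a prm1 type. If they mix, kar1-1 is a useful positive control. Either way, cross the deletion to wild type in both directions to see whether one good partner rescues it, and confirm by adding the gene back. Should both fusion steps look normal, test the sectors for mating type and markers, and check that the deletion strain suits your selection.

For future assays, use diploid colonies divided by total viable colonies as your mating efficiency. Sonication reduces loose pairs but won't separate tightly joined prezygotes, so split GFP between the partners is a better cytometry readout of cell fusion.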